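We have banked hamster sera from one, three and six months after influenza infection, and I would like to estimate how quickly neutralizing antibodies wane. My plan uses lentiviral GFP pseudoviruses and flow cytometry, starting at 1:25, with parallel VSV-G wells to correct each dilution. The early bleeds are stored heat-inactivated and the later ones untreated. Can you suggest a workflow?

First find out whether those VSV-G wells respond to hamster serum. Correcting against an inhibited control lowers titers, and if the inhibition varies between bleeds, it also distorts your decay curve. Reports describe inhibition of VSV-G lentivirus by ferret sera, though not by mouse sera, with RdPro-enveloped lentivirus spared by both. Hamsters could fall on either side.

Settle on one preparation for all the bleeds. Then take one prepared serum from each time point and dilute it from 1:25 against VSV-G, in duplicate on a single plate. Include wells without serum, and compare the percentage of GFP-positive cells at every dilution with theirs. Any batch that ends up being treated differently needs a separate check.

A percentage that falls as serum increases calls for repeating the plate with RdPro. If both viruses lose infectivity, run a viability stain and leave both out of the correction. Fit your waning curve with VSV-G as the control if it is steady for all three bleeds, and use RdPro if only that one is.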